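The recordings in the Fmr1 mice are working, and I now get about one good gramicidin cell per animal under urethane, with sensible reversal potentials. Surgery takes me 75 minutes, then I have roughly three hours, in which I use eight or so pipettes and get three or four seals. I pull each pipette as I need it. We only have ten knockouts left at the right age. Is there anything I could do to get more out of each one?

One good cell per animal is a respectable yield, so I'd leave the recipe alone and recover time. The easiest gain is to pull and inspect 12 to 15 pipettes before surgery and keep them covered, filling each just before use. At around five minutes per pipette, that frees 40 minutes, enough for another seal.

Your biggest loss is between sealing and getting a usable cell. With warm, fresh gramicidin at 80 µg/ml, good patches in superficial cortex usually fall below 100 MΩ within 10 minutes of sealing, and slower ones rarely become usable. Moving on then, even if access is creeping down, saves 40 to 60 minutes per animal if you now give each failure half an hour. The cutoff is approximate, and a weaker mix or plain tip fill may need longer, so first check how long your good cells took. Mix fresh gramicidin internal halfway through. If patches rupture or drift, check for brain pulsation and keep the craniotomy small and covered with agarose.

Urethane usually lasts well beyond three hours, so if the animal's condition ends your session, feedback warming, oxygen and subcutaneous saline may buy another hour, protocol permitting. If the cortex deteriorates first, open a second small craniotomy over the same area in the other hemisphere. Try any change on a spare wild type, then apply it to both genotypes.

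From each good cell, take the reversal first, then resting potential, firing and spontaneous activity. Afterwards, freeze undisturbed cortex for KCC2 and NKCC1 blots, and tail for confirming genotype. Cells from one mouse aren't independent, so one good cell from each of the ten matters more than extras from a few.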